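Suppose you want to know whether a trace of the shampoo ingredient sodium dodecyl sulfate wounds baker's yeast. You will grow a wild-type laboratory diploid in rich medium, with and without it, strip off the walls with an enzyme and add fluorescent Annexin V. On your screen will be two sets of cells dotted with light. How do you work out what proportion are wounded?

Those dots have two sources. Some sit at bud scars, left by earlier divisions, and appear in digested cells that never met the detergent. Others are added by the detergent, away from scars. Count both and you call background damage.

So stain the chitin too, with Calcofluor white, and look at its shape. Scars are rings, whereas the added dots sit on chitin spots, which you must keep. Cross off only the dots on rings, then compare the percentage of cells with any dot left in your two cultures.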